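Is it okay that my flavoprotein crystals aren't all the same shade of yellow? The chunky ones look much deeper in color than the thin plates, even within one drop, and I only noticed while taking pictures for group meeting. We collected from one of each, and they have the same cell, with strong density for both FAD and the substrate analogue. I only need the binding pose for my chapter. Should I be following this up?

Yes, that's normal, and it doesn't need following up. Light passes through more FAD in a chunky crystal than in a thin plate, so the thicker one looks a deeper yellow. Orientation can add to the difference, because ordered flavins absorb more strongly in some directions, particularly under polarized light.

You've also already done the check that matters. Both shapes have the same cell and strong density for FAD and the analogue, so the color gives you no reason to doubt the binding pose.

Refine whichever dataset has the better resolution and completeness, and make an omit or polder map of the analogue for the chapter figure. For group meeting, you can simply say that the shade varies with crystal thickness and that both shapes contain the complex.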